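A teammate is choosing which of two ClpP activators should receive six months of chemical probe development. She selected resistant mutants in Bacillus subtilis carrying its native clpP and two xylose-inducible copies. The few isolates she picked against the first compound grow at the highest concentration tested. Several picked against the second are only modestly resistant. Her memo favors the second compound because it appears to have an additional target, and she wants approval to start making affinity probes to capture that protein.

Hold the approval until the mutations are located, because ClpP alone could explain both patterns. A missense subunit that cannot assemble properly can tie up normal subunits in dead complexes, so three gene copies can be defeated by one mutation. Resistance then depends on how much protein the mutated locus supplies. If treatment strongly induces native clpP, a native mutation gives high resistance, while a mutation in a weaker copy gives less. Her handful of colonies may simply sample different loci.

First, amplify and sequence all three copies separately, including promoters, from both resistance classes. Next, estimate their contributions by blotting parent and engineered cells with and without xylose, both untreated and exposed to each compound. Use the exposed samples to interpret resistance levels.

If the modest isolates have mutations in added copies, the memo's case for another target disappears, and the compounds should be ranked on other grounds. Isolates with every copy intact would merit genome sequencing. The link between locus and resistance level rests on limited evidence, so sequencing must settle each assignment.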